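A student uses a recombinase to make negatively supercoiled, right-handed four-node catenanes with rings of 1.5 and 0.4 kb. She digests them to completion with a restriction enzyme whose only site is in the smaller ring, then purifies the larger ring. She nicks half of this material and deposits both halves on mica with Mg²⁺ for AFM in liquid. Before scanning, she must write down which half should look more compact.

Predict that the supercoiled half will look more compact, and test this by comparing self-crossings per molecule.

Question 1: When would that prediction be unsafe?

Answer: It can fail for small, intact right-handed catenanes deposited with Mg²⁺. Adsorption removes most plectonemic crossings, while interlinking induces positive writhe that can bunch up a nicked ring. Negative supercoiling works against this bunching, so the supercoiled molecules may be the more open ones.

Question 2: Why is the prediction sound for her samples?

Answer: Cutting the smaller ring released the larger one. Writhe induced by linking lasts only while the rings are linked, so she now has ordinary free circles, which look most open when nicked.

Question 3: What should she measure, and how large a contrast should she expect?

Answer: She should record crossing counts and the fraction of open circles in each half under identical conditions. The contrast may be modest, because such a small supercoiled ring keeps few crossings on this surface. She should therefore compare whole populations.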